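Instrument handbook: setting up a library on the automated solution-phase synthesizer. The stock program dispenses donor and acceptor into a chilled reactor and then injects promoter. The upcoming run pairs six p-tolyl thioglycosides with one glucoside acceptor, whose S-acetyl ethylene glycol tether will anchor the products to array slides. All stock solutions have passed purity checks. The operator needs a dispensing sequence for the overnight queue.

Edit the program so that the acceptor is delivered after activation. Its tether is a thioester, which sulfur-seeking promoters probably attack, so the stock sequence could leave all six reactions nearly empty of product.

1. Give the acceptor its own line to keep it away from promoter residues.
2. Dry each donor (0.1 M in dichloromethane) over 4 Å sieves for 30 minutes, then chill to −78 °C to preserve the coming intermediate.
3. Dispense AgOTf (3 equivalents), wait five minutes, and dispense p-toluenesulfenyl chloride (1.0 equivalent). Calibrate this dose, because surplus threatens the tether.
4. Hold until a sample shows no donor, typically within ten minutes, so that the promoter is used up.
5. Deliver acceptor (0.9 equivalent) slowly, ramp to −20 °C over an hour for coupling, and quench with diisopropylethylamine on completion.
6. Check mass and S-acetyl NMR signals, since acceptor loss alone proves little.

This behavior is established for few substrates, so supervise a small run of each pair first. Replace any donor that cannot survive the hold with its imidate.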